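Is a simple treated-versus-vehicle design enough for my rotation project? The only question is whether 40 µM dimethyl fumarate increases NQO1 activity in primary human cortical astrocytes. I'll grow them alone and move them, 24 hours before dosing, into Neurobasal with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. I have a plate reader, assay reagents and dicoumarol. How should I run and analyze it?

Yes, that design is enough. The choice of medium becomes a problem with neuronal medium based on Advanced DMEM/F12, which lifts resting NQO1 activity in these astrocytes and in which LUHMES co-cultures show hardly any induction. You are using astrocytes alone in a Neurobasal/B-27 recipe that allows induction by 40 µM dimethyl fumarate, and your question stays within those conditions. Go ahead as planned.

1. Seed treated and vehicle wells at the same density from the same cell suspension. Set up independent cultures on separate days, since these will be your replicates.
2. Change to your Neurobasal medium and wait the 24 hours you have scheduled.
3. Add dimethyl fumarate to 40 µM. Diluting a 40 mM stock in DMSO 1:1,000 gives 0.1% solvent, so give the vehicle wells 0.1% DMSO too.
4. Incubate both groups for the same length of time. About a day is a usual exposure for enzyme induction, and you should keep it fixed across runs.
5. Wash and lyse the cells, keep the lysates cold, and measure their protein concentrations.
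6. Load equal amounts of protein into assay wells with and without dicoumarol. Start the reaction and take the slope over the linear part of each trace.
7. Subtract the rate with dicoumarol from the rate without it, then divide by the protein loaded. This removes background activity that is insensitive to the inhibitor and gives NQO1 activity per microgram.
8. Average the technical wells so that each independent culture contributes one treated value and one vehicle value. Divide treated by vehicle to get that culture's fold induction.
9. Run a paired t-test on the log activities, pairing by culture. Back-transform the mean difference and its 95% confidence interval.

Plot the paired activities and report the fold induction with its interval. If the interval lies above 1, conclude that dimethyl fumarate increases NQO1 activity in your astrocytes in this medium.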